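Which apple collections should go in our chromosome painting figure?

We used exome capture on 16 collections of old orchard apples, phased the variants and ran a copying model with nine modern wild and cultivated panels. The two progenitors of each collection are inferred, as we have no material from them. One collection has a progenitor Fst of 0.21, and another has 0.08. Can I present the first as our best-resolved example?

Best answer:

Choosing on that number could put one of your least reliable paintings in the figure. Whether the variants come from capture or an array, a copying model recognises progenitors by which donors they resemble. Two very different progenitors remain hard to separate if all nine panels sit about equally far from both. Across real collections, their Fst can have next to no relationship with expected accuracy.

Calculate Rst for each collection. Assign segments to their most probable progenitor, dropping fits where one receives almost nothing. Estimate Weir–Cockerham Fst from each progenitor to each panel, using per-site sample counts and dividing summed numerators by summed denominators. For each panel, square the difference between its two Fst values and divide by their mean. The average of those nine results is Rst.

Prefer a collection where both Rst and expected accuracy are high. Rst is only loosely predictive and has not been widely tested, and expected accuracy can be optimistic. You can gauge that optimism by simulating crosses and leaving their true parent populations out of the donors.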